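When can a dissolved molecule be trusted to stay in solution? Pyranine, a highly water-soluble dye, seems a safe case. Nevertheless, enclosing it in tiny lipid vesicles slows its light-triggered proton release, probably because some dye associates with the lipid, which greatly outnumbers it.

An enzyme that cuts and rejoins sugar chains raises the same doubt. It can seem feeble on insoluble cellulose, probably because it lodges on fibres and reaches few chains. Generous additions of albumin improve its activity there. In each case an abundant surface appears to detain a scarcer molecule.

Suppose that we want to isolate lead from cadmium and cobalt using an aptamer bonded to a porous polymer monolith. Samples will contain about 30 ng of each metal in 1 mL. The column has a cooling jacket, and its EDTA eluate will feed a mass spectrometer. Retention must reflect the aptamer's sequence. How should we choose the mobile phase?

The intended sites are again outnumbered by incidental ones, whose combined pull can be considerable. Metal ions take the place of dye or enzyme, while pore walls and DNA backbone replace membrane or fibre. Because we collect the retained material, stray binding would raise apparent lead recognition and contaminate the product.

With dilute buffer or dilute monovalent salt, DNA sorbents tend to capture divalent metals independently of sequence. The mobile phase must actively oppose this, and the recipe has to be found empirically. For 30 mg of aptamer-Sepharose, condition and load in 5 mM MgCl₂ at pH 6.0, then wash with 5 mL, all at 4 °C. Most cadmium and cobalt leave, and lead recovery is near 80%, compared with 10% on control DNA.

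Make this the first candidate for the monolith, scaling the wash to its bed. Measure each metal in flow-through, wash and eluate from both aptamer and poly-T columns. If competitors persist or poly-T holds much lead, lengthen the wash or screen other media.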